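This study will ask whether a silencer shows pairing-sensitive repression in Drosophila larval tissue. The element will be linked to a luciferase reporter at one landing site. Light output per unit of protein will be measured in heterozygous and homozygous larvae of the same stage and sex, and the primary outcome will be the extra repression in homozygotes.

We will measure the two-copy baseline directly. In adult fly eyes, an empty split mini-white at some sites gives homozygotes several to roughly ten times the heterozygous pigment, so an assumed doubling can mask repression. Whether larval luciferase behaves similarly is not established.

We will therefore include silencer-free luciferase at the identical site. After background subtraction, the silencer line's heterozygote/homozygote ratio will be divided by this control's ratio, and all four readings will be reported. Scores near 1 will indicate little or no extra repression, and higher scores will count as extra repression in homozygotes.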